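Can a protein lose much of its length without looking smaller? From my reading, a disordered protein secreted by yeast can. Proteases trim it, attached sugars slow it on the gel, and the fragment runs high enough to be accepted as whole. Only evidence for both ends justifies that label. More broadly, mobility combines several properties, so very different histories can end at one position.

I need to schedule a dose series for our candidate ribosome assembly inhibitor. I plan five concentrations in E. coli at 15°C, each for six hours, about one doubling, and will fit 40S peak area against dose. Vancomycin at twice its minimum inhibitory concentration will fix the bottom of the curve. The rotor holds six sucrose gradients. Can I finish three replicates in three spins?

The arithmetic works, but every point assumes that distance travelled tells me identity. Sedimentation depends on mass and shape, so a damaged particle could keep pace with a half-built large subunit, much as the sugared fragment mimics a complete protein. My curve could then report injury as blocked assembly, especially at high doses. Inspecting what is missing won't be enough here, because both unfinished and degraded particles can lack proteins.

Nor is my zero secure. Vancomycin has no ribosomal target, yet this exposure can put a particle at 40S, possibly through lysis. I'll book a pilot first, with vehicle, vancomycin, chloramphenicol and my top dose, adding [14C]-uridine at dosing and sampling at four minutes, 55 minutes and six hours. I'll test any early peak for unprocessed rRNA and factors such as DeaD, then for maturation during a three-hour, drug-free chase with 1000-fold unlabelled uridine. Only afterwards will I schedule replicates, using vehicle as zero and a harvest before the vancomycin profile changes.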